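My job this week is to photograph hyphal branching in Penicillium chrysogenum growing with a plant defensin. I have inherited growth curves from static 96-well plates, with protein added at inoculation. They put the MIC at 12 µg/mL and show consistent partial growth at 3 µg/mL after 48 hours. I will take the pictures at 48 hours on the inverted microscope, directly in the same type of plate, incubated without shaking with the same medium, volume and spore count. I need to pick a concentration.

Most people would start with the 3 µg/mL that already gives partial growth, and that is right here. I would distrust it if I were inoculating strongly shaken flasks, where at least one antifungal protein can stop growth at around a sixtieth of its plate MIC. That move would call for a new titration to well below MIC/100.

My cultures, however, stay in the conditions that produced the curves. I will use 3 µg/mL in replicate wells, include untreated wells, and confirm the usual inhibition before taking the pictures.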